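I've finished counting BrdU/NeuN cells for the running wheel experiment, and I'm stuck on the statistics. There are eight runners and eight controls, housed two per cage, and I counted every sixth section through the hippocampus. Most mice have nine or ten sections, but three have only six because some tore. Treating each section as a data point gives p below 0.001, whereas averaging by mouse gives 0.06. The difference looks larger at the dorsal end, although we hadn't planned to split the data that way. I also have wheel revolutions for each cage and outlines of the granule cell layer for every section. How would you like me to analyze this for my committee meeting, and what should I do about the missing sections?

Present the result as suggestive but inconclusive, and drop the p below 0.001, because sections from one mouse aren't independent. Strictly, the cage is your experimental unit, since cage mates shared a wheel, so even 0.06 may be optimistic. I'd calculate one value per mouse, average each pair, and run a t test on four cages against four. Plot all sixteen mice, marked by cage, and lead with the effect size and 95% confidence interval. If you have statistical help, a negative binomial mixed model, with mouse nested within cage and log sampled volume as an offset, handles uneven sampling well, though it needs care with only eight cages.

For the torn series, use your outlines. Divide each mouse's summed count by its sampled granule cell layer volume (summed area times section thickness) to get a density. For complete series, also report totals (count times six) and compare layer volumes, since a volume change would affect density. Don't use raw sums for the three incomplete mice, as they will read low.

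Check which groups those three belong to and where the gaps fall, because density varies along the hippocampus. The best fix is to stain an adjacent series if you have one in the freezer, and count it blind. Otherwise, keep them in and show whether the effect holds when you omit them or compare only the levels available in every mouse.

Show the dorsal difference as exploratory, using one anatomical boundary for all animals. It needs a treatment by region interaction test, since significance at one end alone doesn't show that the ends differ. Use the revolutions only to confirm that each cage ran, as you can't assign them to individuals.

Finally, bring a power calculation for a follow-up cohort, using your observed variability and the smallest effect you'd care about, with the dorsal comparison specified in advance.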